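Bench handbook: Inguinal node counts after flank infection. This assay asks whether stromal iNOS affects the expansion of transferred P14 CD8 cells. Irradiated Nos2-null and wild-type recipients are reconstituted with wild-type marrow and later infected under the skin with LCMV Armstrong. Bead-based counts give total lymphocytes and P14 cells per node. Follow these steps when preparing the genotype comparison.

A quick comparison could credit iNOS with promoting expansion when irradiated knockout hosts simply failed to trap lymphocytes.

1. Divide infected by uninfected geometric mean cellularity within each chimera type, then repeat for bystanders. Ratios near one, when controls swell, indicate failed trapping.
2. Run both unirradiated genotypes alongside to expose reversed effects. Their normal swelling cannot validate chimeras.
3. Read P14 counts as expansion only with comparable trapping. Otherwise, report the question as unresolved, because recruitment differed.

Evidence for this defect is thin, so check each cohort.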